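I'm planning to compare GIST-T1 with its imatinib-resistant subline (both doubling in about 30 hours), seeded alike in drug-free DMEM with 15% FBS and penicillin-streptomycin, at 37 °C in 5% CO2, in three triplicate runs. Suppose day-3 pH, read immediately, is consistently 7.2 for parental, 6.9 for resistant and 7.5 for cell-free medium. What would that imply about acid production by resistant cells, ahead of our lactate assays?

It would imply that the resistant cells release more acid per cell than the parental cells, by very roughly 1.5-fold, consistent with greater glycolytic lactate output.

At fixed CO2, bicarbonate concentration halves for each 0.3-unit fall in pH. In 5% CO2, pH 7.5 corresponds to about 30 mM bicarbonate, 7.2 to about 15 mM and 6.9 to about 7.5 mM. Relative to cell-free medium, the parental cultures have therefore added roughly 15 mM acid and the resistant cultures roughly 22 mM. These estimates ignore buffering by serum and phosphate, but they give the scale. Reading immediately limits the drift from CO2 escape, and a consistent 0.3-unit gap across three runs is well beyond ordinary meter error.

Could the resistant wells simply contain more cells? They would need about 50% more, averaged over the three days. From equal seeding, that would require a doubling time of roughly 22 hours against the parental 30. Since both of your lines double in about 30 hours, each should expand around fivefold, and small differences in plating or growth would fall well short of explaining the gap. Both are also in the same drug-free medium, so neither is being held back by imatinib.

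You should therefore expect more lactate in the resistant cultures' medium, probably with greater glucose consumption. Because pH does not identify the acid, the lactate assay will tell you how much of the difference it accounts for. Subtract the cell-free value, since 15% FBS contributes lactate, and dilute the samples enough to bring concentrations of roughly 10 to 25 mM into the assay's linear range.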